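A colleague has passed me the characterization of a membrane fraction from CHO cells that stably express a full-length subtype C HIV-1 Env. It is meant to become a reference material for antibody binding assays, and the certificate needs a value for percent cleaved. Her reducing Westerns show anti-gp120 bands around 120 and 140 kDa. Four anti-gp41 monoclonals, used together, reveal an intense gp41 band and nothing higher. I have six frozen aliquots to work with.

The value depends mostly on what the upper band is. Her gp41 blot proves that some cleavage occurs, but combined antibodies can detect the free subunit and still miss gp160. Nor is 140 kDa too small for precursor. Counting that band as gp120 could inflate my answer by its entire share, so I will treat it as probable gp160. The evidence for this detection failure is slim, comes from virions and has no established cause, so I must verify the assignment in CHO membranes.

1. I will choose an antibody to the membrane-proximal external region that matches our Env. Subtype C often lacks the 2F5 epitope, so 4E10 may be the better choice. I will start at 2 µg/ml, with parental CHO membranes and known gp160 as controls. Specific staining of the upper band and none of the lower supports precursor, even if faint. An empty lane means nothing unless a comparable load of gp160 is detected.

2. I will denature and reduce an aliquot, digest it with PNGase F and probe with anti-gp120. Glycoforms should collapse near 60 kDa, while precursor should leave another product near 90 kDa. A longer digest with more enzyme will check completeness. Endo H is unsuitable because it can leave both species near 90 kDa.

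3. I will blot with GNA and AAL at about 2 µg/ml, immunoprecipitating Env first because membranes contain many glycoproteins. GNA should favor a mannose-rich precursor. AAL often favors gp120 but may bind both. These patterns are supporting evidence only.

4. With the bands assigned, I will calculate 100 × lower/(lower + upper) from background-subtracted, unsaturated anti-gp120 signals, leaving anti-gp41 intensities out of the calculation.

If the checks support precursor, the certificate will describe a mixture of cleaved and uncleaved Env. I will mark the percentage as approximate because transfer, antibody binding and gp120 shedding all affect it.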